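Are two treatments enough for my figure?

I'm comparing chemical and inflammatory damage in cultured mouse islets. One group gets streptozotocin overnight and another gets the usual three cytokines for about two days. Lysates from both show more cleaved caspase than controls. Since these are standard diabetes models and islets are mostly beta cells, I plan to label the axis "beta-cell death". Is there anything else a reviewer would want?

They would want evidence of which cells died, and a lysate cannot provide it. Expect the cytokines to kill something like half the islet cells, drawn from both beta and non-beta populations. Streptozotocin can be selective, but with little margin. For intact islets exposed for 16 hours, roughly 1 mM depletes beta cells, whereas half as much again can wipe out their neighbours too, whatever GLUT2 expression suggests. Those figures have had little independent checking, so bracket them with 0.5, 1.0 and 1.5 mM yourself.

For each condition, including cytokines and matched vehicles, harvest the floating cells along with the trypsinised islets. Run them through a cytometer with a beta-cell marker and a strong dead-cell stain. Keep dead cells in the total without assigning them an identity, as markers can disappear during death. Then calculate for each type:

Survival = (live cells of that type / all cells, treated) ÷ (the same fraction, vehicle).

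This assumes comparable recovery. Claim selective killing only where beta survival falls and non-beta survival is about one. Label the blot "whole-islet cleaved caspase".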